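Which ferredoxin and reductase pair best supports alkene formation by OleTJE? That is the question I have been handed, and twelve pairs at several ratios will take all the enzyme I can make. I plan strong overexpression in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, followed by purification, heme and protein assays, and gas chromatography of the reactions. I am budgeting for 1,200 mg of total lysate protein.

No redox partner can drive a P450 that lacks heme, and immediate purification would leave about half of mine that way, supplements notwithstanding. Holding clarified lysate for 16 hours with 0.02 mg hemin per mg total protein gives active enzyme that is roughly three quarters loaded. It also yields about 50% more heme-bound enzyme, which my screen needs. I will therefore add 24 mg of hemin, wait the 16 hours, purify, and rank all twelve pairs by activity per heme using that single batch.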